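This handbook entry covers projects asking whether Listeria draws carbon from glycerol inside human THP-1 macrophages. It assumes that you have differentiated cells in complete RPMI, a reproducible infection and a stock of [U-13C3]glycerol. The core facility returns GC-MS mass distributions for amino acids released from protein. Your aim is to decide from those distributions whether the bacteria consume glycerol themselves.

Remove glucose when you infect, and leave it out for only about six hours. Merely lowering it is unsafe: in J774A.1 macrophages, 2.5 mM can be enough to leave host and Listeria unlabelled in apparently perfect cultures.

1. Keep the cells in glucose-containing medium until infection, because lengthy deprivation can injure macrophages.
2. At infection, wash and add glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. The tracer must pass through the host, where leftover glucose may hinder its uptake.
3. Make all subsequent media glucose-free, since ordinary RPMI would restore 11 mM. Consider dialysed serum to reduce carryover, although its benefit is untested.
4. On your first run, include tracer dishes with glucose. The effect is documented in just one mouse line, with no measured threshold, so it needs checking in THP-1 cells.
5. Harvest at about six hours. Compare viability and bacterial counts with a glucose-fed infection to detect harm from withdrawal.
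6. Submit host and bacterial protein separately, because host labelling shows whether the tracer entered the cells.
7. Correct for natural abundance, then calculate percentage 13C excess as 100 × Σ(i × fᵢ)/n. Here fᵢ is the fraction of molecules with i labelled carbons, and dividing by the carbon count n makes different amino acids comparable.
8. Read the fractions together. If both are blank, record the run as uninformative and repeat without glucose alongside the wild type. Clearly higher bacterial enrichment suggests direct use, particularly with triply labelled aspartate, since Listeria synthesises its own aspartate but can import alanine.
9. Confirm with a mutant unable to catabolise glycerol, whose labelling should drop more than tenfold if use is direct.

State in your report that the values apply to glucose-free conditions, which may increase glycerol use, and that unlabelled glycerol from the host is not detected.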